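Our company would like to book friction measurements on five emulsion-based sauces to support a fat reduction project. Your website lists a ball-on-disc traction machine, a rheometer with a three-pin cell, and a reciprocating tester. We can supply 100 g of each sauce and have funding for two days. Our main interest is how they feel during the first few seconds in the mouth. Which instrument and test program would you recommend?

We recommend the rheometer with the three-pin cell, using soft silicone contacts to approximate the tongue and palate. It controls low speeds well and needs only a few millilitres per run, so 100 g allows several fresh loadings of each sauce.

Because your interest is the first few seconds, the main test would be a 30 to 60 second run on freshly loaded sauce at about 20 mm/s, 1 N and 37 °C, recorded from the start with no run-in on the sample. We would compare friction over the first five to ten seconds, excluding the start-up transient. A sweep from about 1 to 100 mm/s would follow on a fresh loading, showing whether differences come mainly from surface lubrication or thickness. Sliding may break the emulsion and leave a fat film that lowers friction more in some recipes than others, so we would compare first sweeps and report two further sweeps separately as a check on shear stability.

On day one, we would confirm the settings and measure all five sauces in triplicate, in random order, repeating your full-fat control to check drift. On day two, we would measure viscosity curves, since thickness strongly shapes first impressions, then retest the control and the most promising candidates with saliva or a mucin-based substitute. You would then have a ranking of how closely each sauce matches the control.

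The reciprocating tester would be better if you wanted to follow breakdown stroke by stroke, or if the sauces prove too stiff to stay in the rotating contact. The ball-on-disc machine suits pourable products and wide speed ranges, but its standard pot takes tens of millilitres, leaving little for repeats.

Please include the full-fat original among the five, and send all samples at a similar age, chilled but not frozen. Tell us their fat contents, thickeners, allergens and serving temperature, and whether they contain herbs or other particles. These can disrupt the contact, so versions made without them are ideal.

Friction is best used to shortlist recipes, so keep some of the same batches for a blind tasting. Even simple scores for thickness and creaminess will help show which measured differences people notice.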